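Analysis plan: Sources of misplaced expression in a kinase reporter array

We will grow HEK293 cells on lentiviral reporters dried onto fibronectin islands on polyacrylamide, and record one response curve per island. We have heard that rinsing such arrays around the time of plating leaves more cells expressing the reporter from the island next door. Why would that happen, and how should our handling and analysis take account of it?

We will seed without rinsing, a choice that does not depend on settling the mechanism. In this system, a rinse before seeding or after attachment increases cross-contamination. Cells on an unrinsed island respond largely alike, probably because undisturbed vector mostly stays where it was printed and transduces the cells that land there. One possible explanation for the rinse effect is that moving liquid sweeps vector to neighbouring islands. The later rinse might also dislodge cells that then settle elsewhere.

For the reporter arrays, we will seed at 40% confluence onto the fresh print, allow 30 minutes at room temperature, and transfer to 37 °C and 5% CO₂ in the same medium, leaving unattached cells in place. Imaging will take place on day two or three, when washes and perfusion are tolerated. Since a few cells can still express a neighbour's reporter, we will exclude unusually bright sub-regions and those with a discordant time course before averaging.

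To investigate the cause, we will take these steps.

1. We will print replicate dishes in one run, with green and red constructs on adjacent islands and some islands left without vector.
2. We will assign dishes to no rinse, a rinse before seeding or a rinse after attachment.
3. After two to three days, we will calculate the fractions of wrong-colour cells on printed islands and fluorescent cells on vector-free islands.
4. We will compare each rinsed group with the unrinsed group.

An increase with the early rinse will point to moved vector, since no cells were present. An increase with the later rinse could reflect either cells or vector. Similar, low fractions will mean no detectable rinse problem in our hands, while high fractions everywhere will suggest printing carry-over, vector release or relocating cells.

A rinse will enter our protocol only if it beats the unrinsed dishes from that run.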